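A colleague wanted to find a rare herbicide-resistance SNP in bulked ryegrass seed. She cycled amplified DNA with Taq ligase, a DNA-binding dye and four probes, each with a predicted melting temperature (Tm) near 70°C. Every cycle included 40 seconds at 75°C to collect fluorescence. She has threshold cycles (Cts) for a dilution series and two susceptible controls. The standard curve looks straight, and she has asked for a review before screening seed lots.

The first thing to change is the 40-second read. In ligase chain reaction, this hold appears to act as a second ligation step, even above the probes' Tms. The enzyme is still active and probably joins probes that bind briefly to susceptible DNA or to each other. Those products amplify and hide rare alleles. Ten unnecessary seconds can roughly triple the detection and quantification limits while the curve stays straight.

I would revise the assay as follows.

1. Cut the read to the shortest that the cycler performs reliably, trying 15 to 30 seconds. Begin with about 6 seconds of ligation at 54°C.
2. Shorten one probe on each strand to a Tm of 65–67°C, leaving its neighbour at 69–70°C. The joined product should melt at least 10°C higher.
3. Equalise input by running the PCR to plateau. Treat with exonuclease I and phosphatase, heat-inactivate, dilute 100- to 400-fold and assemble the ligations on ice.
4. Find from a melt curve the hottest read that leaves the product double-stranded, then test one-degree changes.
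5. At each setting, run frequency standards and about 25 susceptible samples, since two cannot establish the scatter. Fit Ct = a + b × log10(frequency). From the susceptible mean m and standard deviation s, calculate 10^((m − k × s − a)/b), using k = 3 for detection and 10 for quantification. Keep the setting with the lowest limits.
6. Test known genomic mixtures. Estimated against true log frequency should have a slope near one and an intercept near zero. Remeasure both limits whenever timing changes.

She should do this before trying another ligase or gap filling. The mechanism is inferred and the evidence is narrow, so step 5 must establish how much her own assay gains.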